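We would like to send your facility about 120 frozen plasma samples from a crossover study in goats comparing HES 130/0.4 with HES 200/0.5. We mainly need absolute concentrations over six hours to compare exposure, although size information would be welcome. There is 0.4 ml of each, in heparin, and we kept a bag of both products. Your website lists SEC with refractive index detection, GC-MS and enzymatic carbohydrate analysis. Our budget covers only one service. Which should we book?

Book SEC with refractive index detection. Its response follows polymer mass with little dependence on substitution, and it gives size information too. Heparin is fine, and after a usual clinical dose, levels should stay measurable over six hours. Residual plasma components complicate quantification, so have recovery, sensitivity and sample volume confirmed first. About 100 µl per determination would allow duplicates and a repeat.

Enzymatic analysis misses hydroxyethylated glucose. Circulating HES becomes more substituted even during infusion, probably because lightly substituted material clears first, so results calibrated against the bag can read low from the first sample. The size of this bias in goats is uncertain and may differ between products, distorting your comparison.

Please send both bags, since each product needs its own calibration curve, and, if possible, 10 ml of blank heparinised goat plasma for standards (roughly 0.25 to 20 mg/ml) and controls. Ship the plasma on dry ice and the bags unfrozen, with doses and actual sampling times. Identify the predose samples from both periods, which reveal background and carryover, and request that each goat's samples run in one batch.

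If plasma background defeats SEC, ask whether the carbohydrate service can use o-toluidine, which also detects substituted glucose, after alkali digestion, ethanol precipitation and acid hydrolysis. GC-MS is better for confirming identity or substitution pattern. Ask for leftovers to be kept at −80 °C, since a few early and late samples could be checked that way when funds allow.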